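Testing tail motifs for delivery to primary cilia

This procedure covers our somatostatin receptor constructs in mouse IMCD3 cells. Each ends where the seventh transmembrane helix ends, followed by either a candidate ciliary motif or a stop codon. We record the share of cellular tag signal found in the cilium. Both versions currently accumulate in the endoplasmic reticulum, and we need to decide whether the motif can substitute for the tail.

These constructs leave no native basic residue after the helix. Its cytoplasmic end may therefore be poorly anchored, making a working motif appear inactive.

1. Identify the first deleted lysine or arginine, because nearby positive charge helps position helices.
2. Return it to both constructs, because export may require residue and motif together.
3. Image all four side by side. Rescue unique to the combination implicates the junction.
4. Only then restore larger domains, which change several things at once.

Support comes from one other receptor, so let this comparison decide.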